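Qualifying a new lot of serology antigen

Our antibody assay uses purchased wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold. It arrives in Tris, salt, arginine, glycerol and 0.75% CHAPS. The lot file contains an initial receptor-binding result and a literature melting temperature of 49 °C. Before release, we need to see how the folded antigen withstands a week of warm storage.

1. Trace the buffer behind the quoted value. The 49 °C figure applies without detergent. In our formulation, expect about 37 °C, so a standard incubator would unfold roughly half the antigen at the outset.

2. Melt a sample as supplied, beside a matched CHAPS-free control. This checks a shift for which CHAPS is the probable but unproven cause. Follow tryptophan fluorescence from 20 to 95 °C, taking the midpoint where the first transition in barycentric mean wavelength is steepest.

3. Set the incubator 10–12 °C below the formulated sample's midpoint and below its onset, because unfolding begins well before the midpoint. Use about 25 °C if you cannot measure first.

4. Assay receptor binding on days 0, 1, 3 and 7 against stock kept at −70 °C. Early loss suggests overheating. Retained binding may reflect refolding, and a lack of aggregates does not establish folding.

5. Repeat the melt whenever the antigen or detergent changes. Labs see shifts in both directions, so this 12 °C correction cannot be carried over.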